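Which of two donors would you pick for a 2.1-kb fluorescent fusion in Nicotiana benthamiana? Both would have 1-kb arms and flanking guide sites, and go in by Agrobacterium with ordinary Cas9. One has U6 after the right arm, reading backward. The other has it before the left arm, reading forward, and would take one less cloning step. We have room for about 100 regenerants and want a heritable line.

Best answer: Your options contain the same parts in different arrangements, which makes it tempting to choose by convenience. But matching parts lists don't guarantee matching performance, and the layout that looks natural on a map has no special claim to work.

Here the easier clone may leave you with little more than a promoterless donor, and a hundred regenerants from one of those can contain no knock-in. You might then blame the locus, or decide that U6 can't cope with a long insert.

I would pick the right-end, backward version. It can lift knock-in signal about fourfold with an insert of roughly your size, where the left-end version adds nothing. That couldn't have been deduced from the map. The mechanism is unproven, it's unclear whether position or direction is responsible, and the ranking is known for only one locus.

If you can, build both, along with a promoterless control. Give them an intron-containing, in-frame reporter, infiltrate leaves with the same nuclease and guides, and measure two days later. Compare each with the control over three or more independent experiments, and commit your regeneration space to the winner. If you can't screen, take the extra cloning step and put U6 on the right, reading backward.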